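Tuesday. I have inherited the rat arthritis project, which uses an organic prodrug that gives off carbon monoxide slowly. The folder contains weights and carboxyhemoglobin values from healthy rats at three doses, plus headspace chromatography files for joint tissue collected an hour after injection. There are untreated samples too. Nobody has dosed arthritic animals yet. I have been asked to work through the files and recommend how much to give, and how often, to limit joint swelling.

My first thought is to find where joint CO starts climbing and recommend that dose. But what is in the peak? It includes all the CO the tissue already held. A slow donor's contribution at one moment could be smaller than the differences among untreated rats and still be enough to work. If I insist on a visible rise, I may end up recommending far more drug than we need. I need a disease response, so this is my plan.

First, I will use the weights and carboxyhemoglobin only to judge which doses are tolerable.

Second, I will request the CO-depleted product. Every dose needs its own matched control, or I could credit CO with something the leftover molecule does.

Third, I will randomize arthritic rats, initially about six per group, and have ankle thickness measured blind over two to four weeks. I will include once-weekly and divided schedules at the same time, holding the weekly amount constant.

Fourth, if swelling progresses roughly linearly on a log scale, I will fit log(thickness) = a + b×day + c×treatment + d×day×treatment. Generalized estimating equations clustered by rat will handle the repeated measurements. A negative d means the prodrug slows swelling.

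Fifth, I will apply a rule written before dosing begins. We take the lowest tolerated dose with a worthwhile effect and a 95% interval for d entirely under zero, even if its joint CO looks untouched.

Sixth, I will look for agreement in joint histology and an inflammatory marker, without letting the marker decide.

I will still summarize the chromatography. Putting our untreated SD into 16×(SD/difference)² will tell me how many rats per group a plausible rise would take to detect, and therefore how little a flat result may mean.

I am borrowing this reasoning from limited mouse work, and rat joints may differ. Plotting tissue CO against response across the pilot groups will be a first check on whether it could ever guide dosing here.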